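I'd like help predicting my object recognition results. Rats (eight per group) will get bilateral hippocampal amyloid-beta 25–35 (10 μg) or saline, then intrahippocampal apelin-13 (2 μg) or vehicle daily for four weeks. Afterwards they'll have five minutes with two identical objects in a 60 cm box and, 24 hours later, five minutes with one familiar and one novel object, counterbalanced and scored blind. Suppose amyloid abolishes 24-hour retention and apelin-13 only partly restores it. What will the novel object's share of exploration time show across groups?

We can start with the score: novel time divided by total object time, where 50% means no preference. To read group differences as memory, we need other effects of treatment to cancel, so let's check whether they do.

Suppose amyloid or apelin makes rats sluggish or anxious. If exploration of both objects drops by a third, the ratio stays put. A preference for one object or corner cancels through counterbalancing. What wouldn't cancel is a changed attraction to novelty itself, but that would have to erase the whole preference to mimic forgetting, and nothing here points to such a selective effect.

Reduced exploration during the sample phase wouldn't cancel either, because a rat that barely inspects the objects learns less. However, five minutes in a 60 cm box usually gives tens of seconds of contact, so we'd need a substantial drop. Sample-phase exploration times will show whether that happened.

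What else differs between groups? Four weeks of infusions bring handling and some hippocampal injury, but the vehicle animals get those too. That could lower the control preference and narrow our window, although it shouldn't reorder the groups given the retention you've assumed.

So we expect the saline-vehicle rats to favour the novel object, at roughly 60–70% of exploration time. Amyloid-vehicle rats should sit near 50%, since both objects seem equally new to them, with no reason to fall systematically below it. Amyloid-apelin rats should land in between, roughly 55–60%, and saline-apelin rats probably near the controls. Those numbers are estimates, but the ordering follows from your assumptions. With eight rats per group and individual scatter of perhaps ten percentage points, the partial rescue may not separate clearly from either neighbour even though it is real.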